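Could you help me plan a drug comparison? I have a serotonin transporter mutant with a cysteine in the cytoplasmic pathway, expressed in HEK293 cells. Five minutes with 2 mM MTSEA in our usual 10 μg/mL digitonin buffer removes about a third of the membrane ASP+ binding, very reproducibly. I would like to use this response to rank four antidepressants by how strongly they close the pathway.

First find out why two thirds of the binding remains. Inhibition equals the fraction modified times the effect of modification, and your digitonin may leave many transporters out of reach. Even millimolar MTSEA, nominally permeant, does not guarantee access, so your rates could reflect reagent entry.

1. Cross digitonin doses from zero to beyond 25 μg/mL with 1 μM to 5 mM MTSEA for five minutes.
2. Wash, image membrane ASP+, and subtract the signal remaining with 10 μM fluoxetine. Normalize to MTSEA-free cells at each digitonin dose.
3. Choose the lowest dose that gives maximal inhibition while preserving binding. Believe a partial effect only if it plateaus with both detergent and reagent.
4. Confirm that the parent lacking the cysteine reacts much more slowly at that dose.

Then repeat the MTSEA curve with and without a saturating concentration of each drug, present only during modification. Wash into a common buffer, checking washout in MTSEA-free controls. Calculate k = ln(2)/(300 s × IC50), with IC50 in molar units. Rank the drugs by how much they lower k, since slower modification suggests a more closed pathway.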